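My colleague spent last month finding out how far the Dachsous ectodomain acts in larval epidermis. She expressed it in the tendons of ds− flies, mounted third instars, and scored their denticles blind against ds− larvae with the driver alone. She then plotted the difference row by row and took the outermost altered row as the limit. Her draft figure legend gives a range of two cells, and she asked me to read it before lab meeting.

The legend is premature. Distant rows can shift even without Fat, when Ds–Ft bridges cannot form, so one cell's reach can look like two.

She should express the identical ectodomain in ft− tendons and also raise driver-only ft− larvae, since the two mutants have different starting patterns. For each row, she should subtract each mutant's own baseline, then subtract the ft− shift from the ds− shift. This assumes comparable side effects in both. Two cells is justified only if a tendonward excess, beyond its uncertainty across larvae, remains at both distances. Otherwise propagation is undetected, though weak relay remains possible.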